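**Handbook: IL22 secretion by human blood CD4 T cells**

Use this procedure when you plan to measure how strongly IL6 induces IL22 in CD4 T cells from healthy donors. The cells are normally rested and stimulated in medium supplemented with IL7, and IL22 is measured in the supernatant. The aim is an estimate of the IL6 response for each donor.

Most people would leave IL7 in all the wells and subtract the reading from IL7 alone. That assumes IL7 has no influence on the response to IL6. In mouse EL4 T cells the assumption fails: IL7 increases IL6-induced IL22 even though it induces none unaccompanied. Human cells may or may not share this behavior, so test them first.

1. Wash the cells, so that as little IL7 as possible carries over from the resting medium.
2. For each donor, plate replicates with vehicle, IL7 at the resting dose, 10 ng/ml IL6, and both cytokines. This gives each IL6 condition its own matched baseline.
3. Add a known IL22 stimulus to further wells, with and without IL7. These show whether the cells can still respond in each medium.
4. Count viable cells at 24 and 48 hours. Cell loss without IL7 could otherwise pass for weaker induction.
5. Measure IL22 at both times by calibrated ELISA. A nonlinear reporter can make effects that merely add up look synergistic.
6. Divide IL22 by the viable count, then calculate A = IL6 − vehicle and B = both − IL7. Comparing A with B is the essential step, because it exposes a contribution that the IL7-only well cannot show.
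7. If B exceeds A, first try washing out IL7 and restoring it to one arm in later experiments. Neither the effectiveness of washout nor its cost in viability is settled, so keep counting live cells.
8. Choose the routine format. If survival is poor without IL7, keep it and state that the IL6 response is conditional on IL7. If the cells are healthy and A equals B, use constant IL7 at that dose and subtract the baseline per viable cell. If they are healthy and B is larger, keep both arms and report each separately.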